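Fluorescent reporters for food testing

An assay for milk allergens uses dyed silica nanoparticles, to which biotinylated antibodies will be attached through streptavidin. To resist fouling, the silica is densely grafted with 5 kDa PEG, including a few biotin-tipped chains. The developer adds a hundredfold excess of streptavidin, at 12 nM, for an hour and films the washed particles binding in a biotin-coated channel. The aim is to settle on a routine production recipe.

Graft a distinctly shorter filler, such as 3 kDa PEG, around the 5 kDa biotin chains, and judge each recipe by its binding in the channel. A small ligand spends little time exposed when the crowd around it is equally tall. Streptavidin association can then fall to the order of 10²–10³ M⁻¹s⁻¹. At 12 nM, the characteristic filling time, 1/(kC), is roughly one to ten days. An hour leaves most reporters without an antibody anchor, even with protein in large surplus.

To choose conditions, introduce particles slowly into stirred streptavidin at 12, 120 and 1,200 nM. Rinse away unbound protein and inject equal particle concentrations, deducting the initial capture rate in a blocked channel. Adopt a concentration beyond which capture stops rising, after verifying that delivery to the wall is much faster than binding.

These rate estimates are inferred for PEG on gold, and a looser layer on silica may hinder binding much less. Running the original coating through the same series reveals how much it matters for this material.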